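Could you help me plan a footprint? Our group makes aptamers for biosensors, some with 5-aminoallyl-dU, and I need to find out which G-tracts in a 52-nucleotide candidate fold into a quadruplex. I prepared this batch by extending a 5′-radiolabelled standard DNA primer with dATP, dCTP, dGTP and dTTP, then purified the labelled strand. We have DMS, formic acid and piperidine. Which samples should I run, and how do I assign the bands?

The standard reading applies to your batch, with A+G in the formic acid ladder and G in the DMS lanes. Strands containing aminoallyl-dU need different counting because that residue can give a band in both reactions. You used an ordinary primer and the four natural nucleotides, so expect gaps at every T and C.

1. List the purines in your sequence and their expected fragments. Cleavage destroys the reacting residue, so position n gives a labelled product of n−1 nucleotides.

2. Anneal equal portions in buffer containing either 50 mM potassium chloride or 50 mM lithium chloride. Lithium disfavours quadruplex formation and provides your reference.

3. In a fume hood, expose each portion to about 1% DMS for two minutes at room temperature. Adjust the treatment so that most DNA remains full length after cleavage, since multiple cuts exaggerate the short fragments.

4. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes. Prepare a formic acid ladder from the same batch and cleave it with piperidine too.

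5. Separate the products on a denaturing gel alongside untreated DNA and a piperidine-only sample. These controls reveal existing breaks and sites that cleave without DMS or acid.

6. Establish the numbering from a recognisable cluster, because the smallest products may be lost during precipitation. Assign bands shared by the ladder and the lithium DMS lane to G, and those strong only in the ladder to A. Check that the resolved ladder bands match the number of purines in that stretch.

7. Subtract background and normalise each band to its total lane signal. For each guanine, calculate protection as 1 − (potassium intensity / lithium intensity).

Tracts strongly protected in potassium are your candidates for the quadruplex core. Guanines that remain reactive are more likely to lie in loops or flanking regions.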